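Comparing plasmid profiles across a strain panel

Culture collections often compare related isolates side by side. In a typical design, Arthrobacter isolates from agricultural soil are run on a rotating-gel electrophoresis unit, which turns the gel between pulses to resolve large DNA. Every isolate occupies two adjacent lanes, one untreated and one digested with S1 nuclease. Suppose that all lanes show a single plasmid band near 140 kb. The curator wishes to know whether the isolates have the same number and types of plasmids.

Matching profiles establish only the same minimum count. An isolate with one migrating plasmid can look identical to an isolate that also has a circle of similar size, because the circle may remain in the well until S1 linearizes it and then co-migrate. Rotating the gel does not separate linear molecules of equal length. Band intensity cannot decide the matter, since it also varies with loading and copy number.

**Establishing number.** Sequence the isolates and examine all contigs unconnected to the chromosome. Confirm candidate circles by sequencing outward PCR products. Prepare a probe unique to each replicon, verify its specificity, and hybridize a blot of every lane pair, including the wells.

| Untreated signal | Signal after S1 | Interpretation |
|---|---|---|
| Well | Band | The replicon is a retained circle. |
| Band | Band | The replicon migrates, but its topology is unresolved. |

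An isolate showing both patterns with different probes has at least two plasmids.

**Establishing topology.** Some circles band untreated, and laboratories differ in what they observe. Digest with a single cutter whose site is distant from any putative ends. Circles yield one full-length fragment, whereas linear plasmids yield two shorter ones, only one of which may hybridize. Compare isolates once each assembly has been reconciled with its lanes.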